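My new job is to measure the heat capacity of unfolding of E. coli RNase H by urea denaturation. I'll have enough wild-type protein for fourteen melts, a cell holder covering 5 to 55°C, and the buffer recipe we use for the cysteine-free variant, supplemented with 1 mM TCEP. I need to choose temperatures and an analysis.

ΔCp will come out of an equation whose form I dictate beforehand. If the form is wrong somewhere, the fit will bend whatever it can to cover the difference. NMR analysis of fats comes to mind: allow each crystal form just one decay shape, and an absent form appears, probably because its term collects what the others can't describe.

My dictated form is a two-state stability curve, and the thing that bends is ΔCp. For the wild type, apparent ΔG is known to stop falling below 15°C. Using only 5, 25 and 50°C, I'd get a flawless fit and a value roughly a quarter too small.

The variant's good behaviour is no reassurance, since the plateau depends on one cysteine, even with TCEP, for reasons nobody has established. I'll put duplicates at 15, 25, 35, 42 and 50°C and fit those. The remaining four melts go at 5 and 10°C, equilibrated overnight. I'll compare them with the extrapolation and report the plateau separately, outside the fit.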